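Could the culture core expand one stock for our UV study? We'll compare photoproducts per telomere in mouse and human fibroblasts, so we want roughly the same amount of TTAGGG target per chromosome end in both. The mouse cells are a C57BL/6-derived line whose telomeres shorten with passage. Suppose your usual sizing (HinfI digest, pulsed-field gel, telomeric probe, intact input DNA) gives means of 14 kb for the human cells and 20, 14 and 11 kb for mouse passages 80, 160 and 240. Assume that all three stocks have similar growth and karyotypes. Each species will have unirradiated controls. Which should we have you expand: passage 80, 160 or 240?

The two 14 kb values make passage 160 tempting, but are they measurements of the same thing? HinfI releases a terminal fragment extending from the last cutting site to the chromosome end. That fragment contains the TTAGGG tract plus whatever subtelomeric DNA and variant repeats lie beyond the site. The probe locates the fragment, while its whole length determines migration.

Is that extra DNA equal in mouse and human? There is no reason to assume so, because their subtelomeres differ in sequence and organization. In human cells it can amount to several kilobases, a substantial share of 14 kb. Mouse ends have their own restriction maps, and about half lie next to centromeric repeats. The offset largely cancels when comparing passages of one line, but it need not cancel between species.

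Could the difference change the choice? Suppose, purely for illustration, that the human offset is 4 kb, leaving 10 kb of repeats. A mouse offset of 1 kb would make passage 240 the match, 4 kb would favor passage 160, and 10 kb would favor passage 80. These are not necessarily equally likely, but a difference of just 3 kb already moves the answer by a whole stock, and the gel means cannot distinguish them.

Do the other safeguards help? Intact input rules out degradation, and pulsed-field separation handles these sizes well. Similar growth and karyotypes remove other reasons to prefer a passage. Unirradiated controls establish background damage, but cannot correct for unequal target, so a longer tract could masquerade as greater UV susceptibility.

Hold the expansion until a small aliquot of each mouse stock and the human cells has been through one side-by-side quantitative telomere FISH run on metaphase spreads. Under stringent hybridization, signal per end tracks TTAGGG content independently of restriction sites, and interstitial signals can be excluded. Then have the core expand whichever passage comes closest to the human mean signal per chromosome end.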